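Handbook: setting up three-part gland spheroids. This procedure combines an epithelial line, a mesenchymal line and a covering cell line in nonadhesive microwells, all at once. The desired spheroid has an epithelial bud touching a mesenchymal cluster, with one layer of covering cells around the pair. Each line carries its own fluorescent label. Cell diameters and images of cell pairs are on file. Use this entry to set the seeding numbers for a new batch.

1. Compare contact angles for all unlike pairs after one hour together. Larger angles suggest stronger adhesion.

2. Check whether covering cells bind either inner type more strongly than the inner types bind each other. If so, keep them too scarce to surround that partner during sorting. This matters most, because a generous dose can seal off one cluster and exclude the other.

3. Fix both inner cell numbers and test half, one and two times your estimated covering dose, extending downward if needed. This isolates the effect of number.

4. Image on days 1 and 3. Accept partial early coverage, but reduce the dose if one cluster is already enclosed. Waiting is unlikely to help once cells stop moving.

5. Select for direct epithelial–mesenchymal contact plus eventual coverage of both. An unbroken coat can surround the wrong contents.

6. Repeat when cell size or inner cell number changes, since the available surface changes too.

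This reasoning comes from limited mouse embryoid evidence, with mixed results across labs. Confirm it in your dose series before adopting it.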